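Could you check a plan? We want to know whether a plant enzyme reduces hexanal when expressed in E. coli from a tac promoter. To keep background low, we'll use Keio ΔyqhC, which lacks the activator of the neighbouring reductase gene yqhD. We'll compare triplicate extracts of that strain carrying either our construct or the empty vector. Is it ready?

An off-the-shelf mutation always makes me ask what else it breaks, since closely packed functions can fall together and one gets all the blame. A double mutation against lipid binding in the protein TKS5, for instance, also severs a protein association and so oversells the lipids.

Your host does have a second defect, as its deletion removes the start of yqhD. Its low activity therefore can't demonstrate dependence on YqhC. But that error arises only when you explain why the background is low. You are asking what the plant gene adds, and both sets of extracts share the same deletion.

Keep the strain and run the comparison as planned, subtracting the empty-vector rate.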